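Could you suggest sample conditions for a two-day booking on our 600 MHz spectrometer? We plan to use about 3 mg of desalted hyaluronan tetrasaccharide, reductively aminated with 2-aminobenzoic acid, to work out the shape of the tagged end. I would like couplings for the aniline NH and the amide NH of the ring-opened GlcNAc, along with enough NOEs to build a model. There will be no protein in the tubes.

Divide the material between two tubes, and put the one for NH couplings at pH 9.4. Most people would choose about 6 for fear of losing the amide, but for your compound at 5 °C, pH 9.4 is where the two protons together give the best restraints.

On the first day, use 1 mM sugar in 95% H2O/5% D2O at that pH and temperature. Add no buffer, because many buffers accelerate NH exchange. Acquire a 1D proton spectrum without presaturating the water, and measure the three-bond couplings straight from the NH multiplets.

On the second day, use 3 mM sugar in 100% D2O at pH 6.0 and 5 °C, and run a NOESY with 700 ms mixing. This supplies distances between carbon-bound protons, so your model won't depend on NH NOEs, which the alkaline tube may or may not deliver.

Overlay the nonexchangeable signals from the two tubes, where you should see negligible differences. Once you have confirmed that, pool the restraints and fit the tagged end as an ensemble of several conformers.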